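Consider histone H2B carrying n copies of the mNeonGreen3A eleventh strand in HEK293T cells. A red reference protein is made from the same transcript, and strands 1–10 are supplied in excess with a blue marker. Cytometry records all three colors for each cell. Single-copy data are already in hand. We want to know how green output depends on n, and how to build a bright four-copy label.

Only complemented strands fluoresce. Dividing green by red cancels expression, so in blue-positive cells B(n) = median(green/red) ≈ nqf(n), where q is normalized brightness per barrel and f is the fraction complemented. With q constant, B(n)/B(1) = nf(n)/f(1).

Four native copies barely outshine one, implying that f falls by roughly two thirds, plausibly through self-association. Raising f therefore calls for less stickiness and more repulsion. Remove each repeat's final aspartate and two methionines, append one or two aspartates, and optionally substitute tyrosine at position 12.

Because B(1) contains no information about f(4), select variants by measuring B(4) against the native array.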